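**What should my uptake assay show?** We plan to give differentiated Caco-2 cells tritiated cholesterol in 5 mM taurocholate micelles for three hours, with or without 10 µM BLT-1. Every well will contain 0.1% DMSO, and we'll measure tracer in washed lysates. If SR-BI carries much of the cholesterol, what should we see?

**Best answer.** Solvent effects are the usual worry, but your DMSO is matched throughout.

You are letting a tracer represent a natural molecule, which can mislead when the label brings enough bulk, charge or greasiness to alter its contacts. That's probably why 22-NBD-cholesterol can miss SR-BI in this setup, showing no response to a BLT-1 dose that more than halves uptake of 21-methylpyrenyl-cholesterol. Findings with NBD vary by lab, so its users need to check it in their own cells.

Your label, though, just replaces hydrogen with an isotope. There is no appended group, and the tracer meets micelles and receptors as cholesterol does. If SR-BI carries a large share, expect clearly lower counts with BLT-1, by an amount that depends on your cells. Go ahead: wash with 2 mM taurocholate, lyse, count, and express uptake as a percentage of vehicle.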